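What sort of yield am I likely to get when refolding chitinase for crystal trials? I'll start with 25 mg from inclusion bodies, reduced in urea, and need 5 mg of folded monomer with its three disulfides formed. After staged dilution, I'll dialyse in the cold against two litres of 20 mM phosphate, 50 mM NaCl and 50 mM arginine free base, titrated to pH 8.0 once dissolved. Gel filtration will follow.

Best answer: Any estimate depends on a step where you add a helper and then counteract part of what it does. People tend to credit the compound itself, when some credit may belong to the environment it creates. Take that environment away and the same dose can achieve much less.

Your arginine would create a pH of around 10–10.5, where chains probably stick together less and sort out their disulfides sooner. After titration you could get mostly pellet and too little monomer for your trays. I can't give a percentage, because this is a qualitative finding for one chitinase.

Avoid discarding that alkalinity untested, as it can be part of what keeps the protein soluble. Make the phosphate-saline at pH 8.0, then stir in 17.42 g free base per two litres and leave the pH alone. Try small bags, at up to 0.5 mg/mL, against this and against portions lowered to 9 and 8. Use fresh urea and limit the cold dialysis to about a day. Check for oligomers on a non-reducing gel, and commit the rest to the bath giving the highest total activity in a common assay buffer.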